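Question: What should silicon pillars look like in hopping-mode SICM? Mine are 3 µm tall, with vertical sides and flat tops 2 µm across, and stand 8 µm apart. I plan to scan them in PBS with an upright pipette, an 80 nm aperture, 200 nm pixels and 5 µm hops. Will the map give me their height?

Best answer: The sides run parallel to your probe, which is a reason to pause. An instrument that stops at a signal threshold can overlook a surface that hardly changes the signal. Sharp nanoneedles can vanish from vertical scans altogether, probably because their walls obstruct so little current that the pipette carries on to the substrate.

For that to happen, though, the feature must also lack a top wide enough to stop the pipette. Each of yours presents a level platform 25 apertures wide and ten pixels across. The current will reach the setpoint there just as it does over the floor.

Expect plateaus at the full 3 µm, perhaps with slightly widened outlines. Scan vertically with the settings you list, level the image on the floor, and subtract the floor height from the mean of each plateau's central pixels.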